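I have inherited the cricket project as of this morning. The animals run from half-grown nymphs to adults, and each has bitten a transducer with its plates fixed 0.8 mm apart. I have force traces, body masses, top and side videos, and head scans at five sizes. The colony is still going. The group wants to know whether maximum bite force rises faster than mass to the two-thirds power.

A recorded bite is some fraction of the animal's peak, set by its distance from its own best opening angle, and that angle may change as it grows. My nymphs opened widest, but I cannot conclude that they were handicapped. If their optimum is wider too, the adults may be the ones falling short, and a common curve would flatten a slope that needs steepening.

So the real job is five separate optima. With one gap, angle is tied to mass, so I need more bites at several gaps per class. I will aim for eight or more crickets within about 25% of each scanned animal's mass.

The paired videos give me joint axis, contact point and angle θ. I will standardise readings as measured force × (contact out-lever/tip out-lever)/cos α, where α is the bite's misalignment with the sensor axis and both levers are perpendicular to the joint axis. Any variation in sensor leverage needs removing too.

From each scan I will take muscle volume V and out-lever Lo, then rotate the mandible digitally for fibre length L, pennation φ and effective in-lever Li. These enter:

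F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Peak stress σ and shape β must come from crickets or close relatives. Class by class, nonlinear least squares will give the angle at which L reaches its optimal length, Lopt. I will regress those angles on mass before considering pooling.

Each curve divided by its maximum gives f. I then regress log(standardised force/f) on log mass and compare the slope's confidence interval with two-thirds.

Afterwards I want less scatter, no angle pattern in the residuals, and a trend in optimum that holds without my thinnest classes. Even that won't independently validate the model, which assumes full activation, negligible passive forces and constant σ and β across sizes. The evidence for a shifting optimum is from one ant species, so crickets could shift either way or not at all.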